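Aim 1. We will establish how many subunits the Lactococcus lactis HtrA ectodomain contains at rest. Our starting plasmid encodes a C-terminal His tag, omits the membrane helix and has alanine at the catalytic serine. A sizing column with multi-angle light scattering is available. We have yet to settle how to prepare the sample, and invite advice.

Review. An elongated shape can fool a column, but light scattering gives mass regardless of shape. My concern is that the plasmid encodes a disabled version of the molecule you want to describe. A change made to remove one property can alter others, and the measurement then faithfully describes the substitute. Here the change is Ser→Ala, which can make a monomeric HtrA purify mostly as a hexamer. This is known for only one enzyme, but you risk overcounting.

Because the cause is unresolved, stripping ligands by refolding would not exclude an effect of the mutation. Restore the serine, keeping the tag and boundaries, and purify both versions natively. The few Gram-positive ectodomains examined survive without inactivation and are monomers, so do not presume a trimer. Confirm that the wild type is full length and cleaves β-casein, then compare both proteins at 10, 50 and 200 µM. Assign the resting state from the substrate-free wild type.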